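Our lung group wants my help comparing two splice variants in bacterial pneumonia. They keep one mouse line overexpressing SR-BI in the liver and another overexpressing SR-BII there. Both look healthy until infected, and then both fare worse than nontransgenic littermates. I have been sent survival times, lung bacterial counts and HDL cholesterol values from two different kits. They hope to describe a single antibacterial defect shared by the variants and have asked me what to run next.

Similar mortality needn't mean a shared cause. A liver rich in SR-BI can leave the adrenals with almost no stored lipid before infection, even if they hardly express the transgene. The resulting corticosterone shortfall can look like an immune defect. SR-BII mice may lose much of their lipid yet make enough hormone, so each line needs its own verdict. What little is known concerns abdominal sepsis in males, which makes pneumonia an extrapolation.

I'll begin with about five mice per genotype and time point, collecting adrenals uninfected and at 24 hours. Cryosections get Oil Red O and a counterstain so that I can trace even an empty cortex. Each batch includes wild-type tissue, and I'll score the percentage of cortex occupied by droplets. The HDL values can't substitute for this. If the kits disagree, I'll run both on identical samples with sex-matched controls.

Next comes corticosterone during infection, in roughly eight animals per genotype. Infected littermates are the benchmark, since merely exceeding baseline proves little.

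The deciding experiment gives every genotype, wild-type included, both steroid and vehicle arms. I'll pilot the surgical regimen, starting at infection: 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate under the skin, in 20 mL/kg saline with 3% DMSO, then half doses on each of the next four days. A methylprednisolone-only arm will test whether the mineralocorticoid matters. I'll budget close to twenty per arm for a large effect, and more for an interaction test.

For each line, I'll ask whether steroids beat that line's vehicle. Treatment could drag wild-type survival down and make the genotypes look equal with nobody rescued. Improvement backed by depleted droplets and deficient hormone suggests an adrenal component. Improvement without those findings may just be suppressed inflammation, and no improvement points elsewhere. Until I have those answers, we can't claim a common antibacterial defect.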